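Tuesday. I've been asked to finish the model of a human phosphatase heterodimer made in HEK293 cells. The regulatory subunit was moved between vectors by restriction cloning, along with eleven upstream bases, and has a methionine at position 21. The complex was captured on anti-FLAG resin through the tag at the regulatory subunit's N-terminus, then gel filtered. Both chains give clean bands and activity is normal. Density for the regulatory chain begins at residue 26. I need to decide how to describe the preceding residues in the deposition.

A hasty model could call residues mobile when they were never made. That happens when leftover upstream bases apparently shift initiation to an internal methionine, and the shortened, untagged subunit copurifies with a tagged partner. Here, though, we captured the regulatory chain by its own N-terminal FLAG. Anything starting at Met21 would lack the tag, and with one copy per complex it has no route into the preparation. I don't need recloning or a deletion control for this question. I'll deposit the full construct sequence and describe residues 1–25 as unmodeled, probably disordered.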